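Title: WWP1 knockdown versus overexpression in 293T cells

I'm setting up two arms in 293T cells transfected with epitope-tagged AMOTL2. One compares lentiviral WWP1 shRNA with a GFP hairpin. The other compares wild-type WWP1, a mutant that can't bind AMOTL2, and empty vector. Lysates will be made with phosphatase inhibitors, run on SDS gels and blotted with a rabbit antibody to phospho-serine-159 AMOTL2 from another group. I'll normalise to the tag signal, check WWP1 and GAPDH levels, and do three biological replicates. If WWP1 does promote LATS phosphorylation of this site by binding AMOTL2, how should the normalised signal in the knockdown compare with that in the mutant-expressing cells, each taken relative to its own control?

Let's write down what each ratio compares. In the knockdown arm, we divide phospho-signal per tagged AMOTL2 in WWP1-depleted cells by that in cells with normal WWP1. In the mutant arm, both the sample and its empty-vector control retain endogenous WWP1. One manipulation removes the working protein, while the other adds a version that cannot reach AMOTL2.

Could the mutant interfere with the endogenous enzyme anyway? It would have to sequester a large share of WWP1 or a limiting partner, or appreciably alter LATS. That is possible with overexpression, but a binding-defective protein should not compete for AMOTL2, and we have no particular reason to expect strong interference.

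Next we ask whether the tag cancels what we want it to. WWP1 may change AMOTL2 abundance, but dividing by the tag handles that within the blot's linear range. The phospho-antibody can also see endogenous AMOTL2, which the tag misses, though that should be a small share beside the transfected protein. Lentiviral exposure differs between the arms, but the GFP hairpin shares it, so it largely cancels within its own arm.

One thing that would not cancel is a density difference caused by WWP1 depletion, because LATS responds to cell contact. We would need a visible difference in confluence to rival the intended effect, and harvesting at matched density takes care of that.

So we expect the knockdown to give the lower normalised signal. It should fall below 1 relative to the GFP hairpin, while the mutant stays near 1 relative to empty vector and wild-type WWP1 rises above 1. The fall may be partial, because residual WWP1 and related ligases can sustain some phosphorylation. An unchanged signal with the mutant, beside an increase with equally expressed wild type, is what the binding model predicts.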